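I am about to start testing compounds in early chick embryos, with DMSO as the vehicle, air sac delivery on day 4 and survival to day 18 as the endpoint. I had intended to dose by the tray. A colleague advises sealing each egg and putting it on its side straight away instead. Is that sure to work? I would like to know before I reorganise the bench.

Yes, this routine works in practice, and you can expect roughly nine in ten initially healthy embryos to reach day 18, apart from any harm your compounds do. Without it, injected eggs stand while you finish the tray, and even a few minutes upright costs embryos. Vehicle controls are at risk too, and whichever group stands longest may appear to have received something toxic.

The advice comes from successful use, with no direct comparison behind it, so I cannot tell you how many embryos it saves or name a harmless delay.

Keep the eggs on their sides, with turning, up to day 4. Put melted paraffin wax and a horizontal rack within reach. Lift one egg, hold it blunt end up, place 20 µl on the inner shell membrane and wax the hole. Lay it flat at once, and only then reach for another. Continue incubating horizontally with turning.

Do not count on diluted DMSO as a substitute. Reorganise the bench, and handle every group this way from your first run.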